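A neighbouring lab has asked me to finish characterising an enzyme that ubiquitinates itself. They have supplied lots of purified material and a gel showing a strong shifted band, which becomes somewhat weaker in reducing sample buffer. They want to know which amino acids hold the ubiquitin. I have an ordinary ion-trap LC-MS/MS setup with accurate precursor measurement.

Some of this may be cysteine-linked. Writing that part off as too fragile would be premature, since identification needs only some peptide to last. With this much conjugate, thioesters and serine esters can both come through boiling, electrophoresis and trypsin.

I'll leave out DTT and iodoacetamide, then search for 114.0429 Da on cysteine, serine, threonine and lysine. Ubiquitin-loaded E2, both wild-type and active-site serine mutant, will check my handling. Heat and overnight alkalinity still cost material, so weak bands get unheated SDS, and a missing site warrants trying brief acidic digestion alongside those standards.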